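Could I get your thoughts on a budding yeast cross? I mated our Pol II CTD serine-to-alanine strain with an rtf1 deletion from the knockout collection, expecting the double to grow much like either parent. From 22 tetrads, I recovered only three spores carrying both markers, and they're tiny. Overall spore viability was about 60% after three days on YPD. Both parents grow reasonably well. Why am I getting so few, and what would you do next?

You most likely have a real synthetic sick, nearly lethal interaction. With unlinked markers, 22 tetrads should give about 22 doubles, and your three are all tiny. That is plausible biologically, because CTD phosphorylation and Rtf1 both support elongation and cotranscriptional chromatin modification, so each parent may depend on what the other lacks.

Losing those doubles would only reduce viability to about 78%, though. At 60%, roughly 16 other spores are also missing, so there may be a second problem.

I would do the following, in order:

- Keep the plates at 30 °C until day seven and inspect the empty positions under the microscope. Microcolonies indicate germination followed by poor growth, whereas single spores suggest failed germination.
- Infer the dead spores' genotypes from their sisters, assuming 2:2 segregation. Death concentrated among doubles supports the interaction, while death across all classes suggests aneuploidy, a background mismatch or harsh zymolyase treatment.
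- Confirm the rtf1 deletion by PCR and cross each parent to a matched wild type. Collection strains can carry extra mutations or chromosomes, so remake the deletion in your CTD background if that cross dissects poorly.
- Freeze the three doubles now and verify both alleles, including CTD length, since repeats can recombine and faster-growing suppressors will soon take over.
- Check whether your CTD allele was built with fewer than the native 26 or so repeats. If so, the shortening is a third mutation that might contribute, even though the parent grows well. Cross the rtf1 deletion to an unsubstituted CTD of the same length, and test the substitution at native length before concluding that the pathways are separate.

The decisive experiment is a plasmid shuffle. Put RTF1 on a URA3 CEN plasmid into the diploid, dissect another 20 to 30 tetrads, and spot plasmid-bearing doubles on 5-FOA alongside both singles and wild type. If the doubles grow with the plasmid but poorly without it, you have confirmed the interaction independently of germination. If your CTD allele is itself on a plasmid, allow for its segregation in the expected numbers, and check that the doubles carry the chromosomal rpb1 deletion.

Should they prove too sick for experiments, use an auxin-inducible Rtf1 degron, or test Rtf1 domain mutants to find which function the CTD mutant needs.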